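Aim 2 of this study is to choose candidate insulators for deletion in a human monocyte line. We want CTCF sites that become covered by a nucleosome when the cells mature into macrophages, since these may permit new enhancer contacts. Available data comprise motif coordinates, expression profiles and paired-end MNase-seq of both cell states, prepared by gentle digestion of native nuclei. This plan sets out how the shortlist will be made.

The gentle digestion of native nuclei is the detail that governs this analysis. Under such conditions, CTCF-bound motifs can release fragments of roughly 122–137 bp, with a tail reaching core nucleosome lengths. A 130–200 bp filter could therefore make an occupied insulator look covered and send us to delete the wrong sites.

1. We will build flanking profiles from 162–188 bp fragments, whose retained linker separates them from the central population. The 122–137 bp class will be analysed independently. We will sacrifice 138–161 bp, although it includes 147 bp.

2. Reports from different laboratories disagree, so these boundaries are provisional. In the more strongly bound state, we will plot fragment length against midpoint offset from the motif. The lower nucleosome limit must clear the central cluster while preserving its neighbours. Genome-wide histograms contain too little signal from these sites to guide this choice.

3. Comparably digested samples will share identical windows. Midpoint counts for each class will be binned at 10 bp, smoothed across three bins and divided by the mean of the plotted interval. The resulting profiles describe positioning and cannot establish absolute occupancy.

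4. We will confirm that bound motifs show a short-fragment peak and a long-fragment gap bordered by arrays. Fragile nucleosomes could still lie within that gap.

5. Sites will be clustered on central signal in the bound state, and both classes will be displayed for those fixed clusters in both states. Clusters in which long fragments move onto the motif and arrays deteriorate will supply provisional candidates.

6. Final selection will require CTCF ChIP in monocytes and macrophages, together with H3 ChIP at light and heavier digestion. Central H3 that declines with digestion would point to fragile nucleosomes. Neither arrays alone nor a fading central peak will be accepted as evidence of binding status.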